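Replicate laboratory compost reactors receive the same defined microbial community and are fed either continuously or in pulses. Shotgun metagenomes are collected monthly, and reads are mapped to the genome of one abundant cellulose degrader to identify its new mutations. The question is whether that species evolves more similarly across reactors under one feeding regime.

Compare regimes both with and without mutations detected in only one month, counting detections within each reactor before grouping by gene.

To see why, let two reactors share S persistently mutated genes among U altogether, so Jaccard similarity is S/U. Monthly sampling also catches passing variants and errors, adding T unshared genes. Pooled similarity becomes S/(U + T), which is halved when T = U. Regimes with identical S/U can therefore differ through T alone.

Subtracting chance overlap leaves T in the denominator, and frequency cutoffs remove only its rarer members. Requiring two detections recovers S/U.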